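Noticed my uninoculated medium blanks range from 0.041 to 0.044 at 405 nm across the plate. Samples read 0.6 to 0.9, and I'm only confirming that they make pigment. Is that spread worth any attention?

No, that spread is normal. A range of 0.003 is what you'd expect from reader noise and small differences in the plastic or fill volume, and it is only 0.5% of your lowest sample reading.

Subtract the mean blank and carry on. If your samples still contain cells, read the supernatant after a quick spin, since cells also scatter light at 405 nm.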